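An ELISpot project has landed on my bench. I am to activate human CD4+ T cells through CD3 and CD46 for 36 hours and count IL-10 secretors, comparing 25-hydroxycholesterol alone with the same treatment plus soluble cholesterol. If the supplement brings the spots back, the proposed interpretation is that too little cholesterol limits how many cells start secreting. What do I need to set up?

Soluble cholesterol given with 25-hydroxycholesterol restores SREBP-2 target transcripts as well as IL-10 in these cells. Returning spots therefore cannot establish a shortage, because the block lifts too. I need companion RNA wells for every donor, covering vehicle, either sterol and both. I will measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR, normalised to 18S and vehicle. Persistently low transcripts would favour bypass, but I expect recovery. On seeing it, I will report lost repression, then test empty carrier and whether cholesterol restores spots under a statin.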